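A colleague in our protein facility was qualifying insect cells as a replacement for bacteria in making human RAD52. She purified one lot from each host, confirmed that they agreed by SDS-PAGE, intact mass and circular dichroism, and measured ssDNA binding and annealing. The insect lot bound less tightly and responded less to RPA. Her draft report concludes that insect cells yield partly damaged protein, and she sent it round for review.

Human RAD52 from either host can contain open and closed rings, and those three checks cannot tell them apart. Closed rings can bind ssDNA around ten times less tightly and lack RPA stimulation, so different proportions could explain her result without any damage. Before blaming the host, she should run each lot on Resource S at pH 7.0 with 0.2–0.6 M NaCl, confirm by electron microscopy that any earlier peak is open, and reassay matching forms. Findings vary between laboratories, and she may see only closed rings, so each lot needs examining.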